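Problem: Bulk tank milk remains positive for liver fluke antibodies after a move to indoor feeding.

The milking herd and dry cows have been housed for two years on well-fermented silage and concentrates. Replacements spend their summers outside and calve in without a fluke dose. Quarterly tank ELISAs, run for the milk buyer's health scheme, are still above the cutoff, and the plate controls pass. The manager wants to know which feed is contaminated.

Likely cause: Infection brought in by replacements. Cattle lose most flukes within two years, but the survivors can apparently keep many untreated cows positive through several lactations. The familiar fall in antibodies within about six months follows effective treatment. Housing alone cannot be expected to produce it, so this result does not incriminate feed.

Action:

1. List each cohort's lifetime grazing and treatments, and confirm that no fresh grass is fed.
2. Test replacements, first-lactation cows and the oldest cows individually. Obtain S/P%, calculated as 100 × corrected sample optical density ÷ corrected positive control optical density.
3. Plot values by age and add coproantigen tests or egg counts. Modest values that fall with age, with few eggs, favour leftover infection. Uniformly high values in old cows, with strong coproantigen results and several shedders, favour continuing exposure.
4. Retest initially negative housed cows over the next year. The age patterns have limited field support and no validated cutoff, so this check matters.

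If those cows remain negative, direct control at the replacements and watch the tank trend as the herd turns over.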